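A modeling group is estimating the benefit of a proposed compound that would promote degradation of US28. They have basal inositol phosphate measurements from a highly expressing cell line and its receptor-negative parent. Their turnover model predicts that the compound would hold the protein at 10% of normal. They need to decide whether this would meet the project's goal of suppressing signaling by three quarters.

Convert protein to signal through a saturating curve, because even unliganded US28 probably pushes downstream machinery near capacity. Let output above background be proportional to R/(R + K), where R is relative expression and K gives half the plateau. Dividing by the output at R = 1 yields S = R(1 + K)/(R + K).

With K = 0.1 and R = 0.1, S is 0.55. About half the signal survives, so the compound would miss a goal that proportional scaling says it meets. Even undetectable receptor may signal. This K is provisional, so fit your own from an expression titration.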